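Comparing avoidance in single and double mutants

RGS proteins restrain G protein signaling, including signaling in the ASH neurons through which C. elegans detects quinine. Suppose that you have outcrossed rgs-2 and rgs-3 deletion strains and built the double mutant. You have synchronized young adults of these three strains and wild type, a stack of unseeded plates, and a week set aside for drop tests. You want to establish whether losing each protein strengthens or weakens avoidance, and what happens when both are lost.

Run all four strains through at least 60 minutes off food, with wild type at every time point. Giving every strain one identical wait seems well controlled, but it can give the wrong direction of effect, because the mutants change phenotype on different schedules.

Expect the single mutants to avoid strong quinine poorly at first. By about 30 minutes they avoid it normally and are hypersensitive to dilute quinine. The double mutant needs roughly 45 minutes to reach that hypersensitivity and an hour to respond normally to the strong dose. At 30 minutes alone, it would look insensitive, or the mutations would seem to suppress each other.

The proposed reason is that excessive ASH signaling reduces synaptic output. Food deprivation dampens signaling until the remaining excess enhances avoidance, which should take longer with two inhibitors missing. This account of the delay has not been tested directly. The timings also rest on limited evidence and may differ for other genes or repellents, so establish your own curves.

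1. Transfer separate groups of each strain to unseeded plates for testing at 10, 30, 45 and 60 minutes. Stagger the transfers to keep testing windows short.
2. At each time, test buffer, 1 mM quinine to reveal hypersensitivity, and 10 mM to reveal response failure. Place the drop ahead of an advancing animal and score reversal within four seconds of contact.
3. Score at least 40 animals per condition across three days. Use more for differences below about 20 percentage points.
4. Subtract the wild-type fraction responding from each mutant fraction at the same dose and time, since wild-type avoidance also declines off food.
5. Plot the differences against time and test for a genotype-by-time interaction. Extend the series if any curve is still rising.
6. Choose routine testing times from the curves and confirm them with fresh animals.

Judge suppression or additivity from whole curves, and report every phenotype with its dose and time off food.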